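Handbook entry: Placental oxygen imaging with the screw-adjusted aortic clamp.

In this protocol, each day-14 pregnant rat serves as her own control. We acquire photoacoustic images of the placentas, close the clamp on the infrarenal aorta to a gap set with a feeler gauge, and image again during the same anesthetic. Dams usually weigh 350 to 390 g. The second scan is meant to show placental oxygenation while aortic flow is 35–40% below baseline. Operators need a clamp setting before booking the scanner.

1. Write down the vessel, quantity and time that define the target. Here they are the distal aorta, volume flow and the first minutes after closure. A published gap is useful only if all three match, because pressure differs from flow and tissue deficits measured days later have probably been softened by compensation.

2. Begin at about 0.43 mm, and keep 0.38 and 0.48 mm gauges nearby. This choice matters most. The 0.20–0.23 mm gap customary in reduced uterine perfusion pressure surgery is often associated with a 40% reduction, yet it is almost occlusive when applied. Expect 0.23 mm to remove around 85% of aortic flow.

3. Fit pilot dams with a transit-time flow probe downstream of the clamp, between the renal arteries and the iliac bifurcation. The starting gap has only limited, older support, and our jaws may compress the vessel differently from a silver clip.

4. Record for ten minutes with the clamp open and five minutes with it set. Hold anesthesia steady, since a change in depth can itself alter flow.

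5. Compute the percentage reduction as 100 × (1 − flow after / flow before). Do this for each dam, because baselines differ.

6. Open the gap a little if the reduction exceeds 40%, or close it a little if it is under 35%, and measure again. Flow responds nonlinearly, so a large turn can skip the target.

7. Repeat the calibration whenever the clamp design or animal size changes, because the same gap will then leave a different opening.

8. If dams recover with the restriction in place, check hindlimb function, fetal survival and blood pressure. Tight gaps can cause paraplegia and heavy fetal loss, while wider ones may not produce the usual hypertension.

9. If you add a group to replicate conventional surgery, retain the conventional gap and label it severe, so that readers interpret its images correctly.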